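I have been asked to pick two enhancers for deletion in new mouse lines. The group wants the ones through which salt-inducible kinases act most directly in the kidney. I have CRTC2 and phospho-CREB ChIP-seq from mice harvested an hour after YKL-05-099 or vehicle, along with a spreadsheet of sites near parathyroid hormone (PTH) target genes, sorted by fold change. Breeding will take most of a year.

I can't choose from that ranking yet. This drug can elevate circulating PTH, so my top sites might be responding as they would to a hormone injection. Labs disagree about that rise, which means checking it here. I'll request PTH and its counterweight FGF23 across 30 minutes to 24 hours, including one and three hours. I also need ChIP after the chemically unrelated SK-124, with evidence that it recruits CRTC2 while PTH stays flat. I'll shortlist enhancers that respond to both compounds, since those probably reflect the kinases themselves.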